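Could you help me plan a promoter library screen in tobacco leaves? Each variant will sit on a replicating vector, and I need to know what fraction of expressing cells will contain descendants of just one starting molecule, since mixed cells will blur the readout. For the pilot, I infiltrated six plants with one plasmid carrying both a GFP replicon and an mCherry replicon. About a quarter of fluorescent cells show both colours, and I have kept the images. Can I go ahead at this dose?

Recount your images first. Sharing a plasmid equalises delivery, but one colour may start replication much less often. That makes doubles scarce, so assuming 50:50 can halve your founder estimate.

For each plant, count green-only (G), red-only (R) and double (B) cells. Assuming independent Poisson founders, their mean is λ = ln(1 + B/R) + ln(1 + B/G). The first term divided by λ is green's share.

Your single-founder fraction is λ/(exp(λ) − 1), roughly 60% at λ = 1 but 30% at λ = 2. Bootstrap whole plants for its interval before deciding.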